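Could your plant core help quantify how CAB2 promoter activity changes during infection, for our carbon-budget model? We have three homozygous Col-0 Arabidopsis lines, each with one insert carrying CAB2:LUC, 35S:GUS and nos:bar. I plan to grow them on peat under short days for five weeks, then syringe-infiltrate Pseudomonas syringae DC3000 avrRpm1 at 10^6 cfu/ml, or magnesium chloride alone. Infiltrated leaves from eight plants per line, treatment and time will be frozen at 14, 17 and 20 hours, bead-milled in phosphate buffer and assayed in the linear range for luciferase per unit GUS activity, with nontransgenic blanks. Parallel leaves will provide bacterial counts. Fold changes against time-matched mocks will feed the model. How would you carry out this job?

The model will treat luciferase divided by GUS as CAB2 activity, so we need to consider what else infection does to either measurement. Infiltration wounds and floods the leaf, and CAB2 follows the clock, but time-matched magnesium chloride mocks cover both. The bar marker should be harmless, since no herbicide treatment is planned. Nontransgenic blanks address background, and three lines guard against insertion effects.

The denominator is less secure. The 35S promoter contains the as-1 element, which responds to salicylic acid and oxidative signals, both triggered by avrRpm1 recognition. Rising GUS would look like CAB2 repression in all three lines, though labs differ on whether 35S output rises, holds steady or falls in infected leaves. The large existing pool of stable GUS should soften that effect over 20 hours, but its stability also lets it persist in dying cells after luciferase has decayed. At this inoculum we expect scattered cell death rather than wholesale collapse, so that bias may be modest, but it points in the same direction.

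Then we mill the leaves. Besides releasing the reporters, this mixes them with phenolics, peroxidases and proteases, which tend to increase during defence. Plain phosphate buffer gives little protection, and firefly luciferase is considerably more fragile than GUS. Infected extracts could therefore lose more luciferase activity in the tube, again imitating repression. Blanks contain no reporter to lose, and working in the linear range cannot reveal enzyme already destroyed. Since real CAB2 repression is expected, an exaggerated result would look entirely believable.

I would do the job with two changes. First, we should harvest equal leaf areas and calculate fold changes from luciferase per area, reporting GUS separately. Second, we should mill infected and mock nontransgenic tissue with a known amount of luciferase at each time, and correct for any difference in recovery. I am fairly confident that the original ratio risks overstating repression, though unsure by how much, and that magnitude is what your model depends on.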